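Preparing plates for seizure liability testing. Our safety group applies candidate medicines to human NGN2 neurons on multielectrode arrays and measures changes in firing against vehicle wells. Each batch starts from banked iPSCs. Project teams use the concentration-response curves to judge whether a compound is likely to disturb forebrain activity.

1. Pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, because NGN2 alone gives little forebrain identity. Wash, then induce with 2 µg/mL doxycycline for two days.
2. **Replate in standard Neurobasal with B27 lacking vitamin A.** Going directly into Neurobasal Plus/B27 Plus shifts even patterned cells posterior, so an active plate could model the wrong region. Include maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097, and refresh 70% two days later.
3. Five days after plating, stop dividing cells with one hour of 1 µg/mL mitomycin C. Replace everything with retinoid-free medium containing 100 nM RO4929097.
4. **Introduce Plus seven days after plating.** It now promotes activity while leaving identity largely intact. Exchange half every four to five days.
5. Accept batches at two weeks if about 80% of cells express FOXG1 and TBR1, with little HOXA1 or PRPH. This schedule rests on few lines, so qualify new donors by comparing immediate, delayed and no Plus.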